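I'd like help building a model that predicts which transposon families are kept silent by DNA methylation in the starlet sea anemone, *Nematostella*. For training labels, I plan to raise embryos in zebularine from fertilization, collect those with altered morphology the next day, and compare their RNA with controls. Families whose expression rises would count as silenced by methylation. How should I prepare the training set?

Embryos can be badly deformed and still keep their methylation. In early *Nematostella*, zebularine and the other common cytidine analogs are highly toxic and remove little, so your model could learn injury responses.

Use 5 µM GSK-3484862 for 25 hours from fertilization. Expect about a sixth of the methylation to remain, with normal morphology and survival. Pilot it beside zebularine at several doses, with matched solvent controls, and score development.

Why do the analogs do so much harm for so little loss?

Nobody knows, and they do demethylate some other animals strongly. Toxicity unrelated to methylation might vary by compound and species, or dose and timing might explain the difference.

Either way, measure absolute and relative loss in replicate pilot and production batches, using shallow enzymatic methyl sequencing with methylated and unmethylated spike-ins. Check that responding transposons were methylated in controls, and seek genetic confirmation before calling them silenced by methylation. Build the training set from normally developing batches with verified loss.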